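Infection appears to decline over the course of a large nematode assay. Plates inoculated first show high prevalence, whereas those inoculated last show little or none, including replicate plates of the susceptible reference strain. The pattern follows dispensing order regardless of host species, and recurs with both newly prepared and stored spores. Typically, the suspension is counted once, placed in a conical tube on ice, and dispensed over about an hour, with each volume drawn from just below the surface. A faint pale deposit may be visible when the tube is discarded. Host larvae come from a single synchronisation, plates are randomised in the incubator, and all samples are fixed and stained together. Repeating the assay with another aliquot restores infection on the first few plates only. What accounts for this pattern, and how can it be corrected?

The spores are almost certainly settling in the tube. Over an hour, the liquid just below the surface becomes depleted, so later plates receive progressively less inoculum. The pale deposit is probably the missing spores, and a new aliquot helps briefly because it starts out mixed. Clumping or accompanying worm debris would speed the process considerably.

The correction is to keep the suspension mixed throughout dispensing. Vortex it before counting, then vortex briefly or invert several times before every plate or two, and draw immediately from mid-depth. Dividing the well-mixed stock into small tubes, each serving about five minutes of work, makes this easier. Avoid loading a repeater pipette for many plates, because spores also settle in its barrel. Premixing with the bacterial food allows a larger, more reproducible volume, although this mixture needs resuspending too.

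To confirm the cause, leave a tube standing as usual and count samples from just below the surface at 0, 30 and 60 minutes. Then mix thoroughly and count again. A falling count that recovers on mixing demonstrates settling, and reference plates inoculated before and after that final mixing will show whether infectivity returns as well.

If the count does not recover, spores are probably sticking to the plastic or forming persistent clumps. Use low-binding tubes and tips, and try about 0.01% Triton X-100 after checking it on the reference strain. If the count recovers but infection does not, spores may be losing activity while standing, so prepare smaller batches immediately before use. Because fixation is simultaneous, the last plates also have an hour less exposure, but this matters only in assays lasting a few hours.

In the next run, randomise inoculation order across species, record it, and include reference plates at the beginning, middle and end. Randomising in the incubator cannot correct a dose gradient. Affected comparisons should be repeated, since any species inoculated late may have been wrongly classed as resistant.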